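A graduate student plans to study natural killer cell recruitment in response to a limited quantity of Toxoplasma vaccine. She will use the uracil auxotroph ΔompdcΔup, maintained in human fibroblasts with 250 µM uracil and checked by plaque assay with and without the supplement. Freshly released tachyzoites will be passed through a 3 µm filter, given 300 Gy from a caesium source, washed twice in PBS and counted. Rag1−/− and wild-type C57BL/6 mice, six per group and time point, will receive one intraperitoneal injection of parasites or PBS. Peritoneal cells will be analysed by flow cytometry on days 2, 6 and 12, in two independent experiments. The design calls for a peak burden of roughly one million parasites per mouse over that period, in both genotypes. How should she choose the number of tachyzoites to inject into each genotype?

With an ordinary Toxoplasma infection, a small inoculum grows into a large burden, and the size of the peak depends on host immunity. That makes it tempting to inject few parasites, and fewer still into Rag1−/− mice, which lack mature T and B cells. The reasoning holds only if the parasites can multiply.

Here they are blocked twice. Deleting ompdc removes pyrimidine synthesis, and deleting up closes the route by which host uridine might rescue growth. They can still salvage free uracil, however, so could a mouse supply enough for slow growth? That would be a real concern if the deletions were the only block. Failure to form plaques without supplement does not exclude a few divisions in tissue, and those could add up over twelve days in a host that clears parasites poorly.

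But these tachyzoites also receive 300 Gy before injection. That leaves many able to invade while damaging their DNA too severely for sustained replication, and neither host uracil nor missing lymphocytes can undo it. The burden should therefore be highest at injection and fall afterwards. Slower clearance in the immunodeficient mice may leave more parasites on days 6 and 12, but it cannot lift their number above the dose.

She should inject the peak she wants, about one million tachyzoites per mouse, in both genotypes. Counting after the washes already allows for handling losses, and injecting both groups promptly from one suspension will give them the same initial stimulus for natural killer cell recruitment.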